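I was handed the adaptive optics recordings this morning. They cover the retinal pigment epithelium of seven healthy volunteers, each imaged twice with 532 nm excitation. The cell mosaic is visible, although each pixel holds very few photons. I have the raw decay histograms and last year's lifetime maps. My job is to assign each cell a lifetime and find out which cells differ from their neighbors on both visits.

Normally I would average the kernel-fitted maps within each outline, but that would carry along any low-count bias. Those sparse fits may be missing part of the slow tail.

So I will segment the mosaic, discard partial cells and one-pixel rims, and total each cell's raw histograms. Totals reaching 300 photons get a biexponential maximum likelihood fit, with τm = a₁τ₁ + a₂τ₂ and normalized amplitudes.

I expect values above last year's, and I must not read that as biology. The evidence is slim and other groups' experience varies, so I need both analyses on these same files. If photon shortage explains the gap, randomly thinning my totals to kernel counts should pull τm down. I will also try Bayesian fitting, since the gap could change with the estimator.

What should I match across visits? Single-cell amplitudes and component lifetimes will still be too unstable. I will use phasors, taking g and s as the photon-weighted averages of cos(ωt) and sin(ωt), with ω equal to 2π times our repetition rate.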